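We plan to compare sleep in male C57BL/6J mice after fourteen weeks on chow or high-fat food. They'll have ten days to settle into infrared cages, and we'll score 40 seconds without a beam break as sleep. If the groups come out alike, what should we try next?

Unfamiliar cages would be the usual suspect, but ten days should take care of that. I'd look at your scoring rule, which was developed on only one of the kinds of animal you're comparing. Such rules carry their original subjects' properties along, making newcomers seem more similar than they are. Stiffness estimates based on cast gels, for instance, greatly overrate the same gel printed in a particle bath, probably because trapped particles melt and leave pores.

Your rule comes from lean mice, and it can erase the extra one to two hours that obese mice sleep daily by EEG. You could wrongly conclude that obesity leaves sleep alone.

Don't spend time rescoring at 20, 30 or 50 seconds, since those fail too. Report the counts as locomotor activity, by light phase and in two-hour bins. Then record EEG/EMG in both groups, checking that the high-fat mice keep gaining weight.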